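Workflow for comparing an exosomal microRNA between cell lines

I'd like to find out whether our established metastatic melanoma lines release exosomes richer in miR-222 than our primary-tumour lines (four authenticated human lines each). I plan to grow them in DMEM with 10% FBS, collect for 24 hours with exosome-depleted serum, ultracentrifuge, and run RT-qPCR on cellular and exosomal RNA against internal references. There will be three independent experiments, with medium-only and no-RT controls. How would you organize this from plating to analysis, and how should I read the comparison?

Relative RT-qPCR was developed for cellular RNA, where reference transcripts track input. Exosomes package RNA selectively, so nuclear references such as U6 may not track it, and a one-cycle reference shift mimics a twofold difference. Choosing several microRNAs verified as stable across these exosome preparations addresses this within the plan.

Residual bovine miR-222 could also contribute, but processed medium-only controls will reveal it. A blank five cycles later represents only about 3% of the signal. Culture adaptation could alter individual lines, but would need to track tumour origin across independent lines to create a consistent group difference, which is unlikely.

The plan is sound. Plate all eight lines in parallel to reach roughly 70% confluence, wash, and collect for 24 hours, recording cell counts and viability and harvesting matched cells. Clear the medium at 300, 2,000 and 10,000 g, then pellet and wash at 100,000 g. Check particle size and CD63 or CD81, extract with a spike-in, and calculate ΔCt separately for cells and exosomes. Average the experiments within each line and compare four against four. Consistently lower exosomal ΔCt in metastatic lines means their preparations are richer in miR-222. A matching cellular increase suggests that cargo mirrors expression, while a larger exosomal increase suggests preferential export.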